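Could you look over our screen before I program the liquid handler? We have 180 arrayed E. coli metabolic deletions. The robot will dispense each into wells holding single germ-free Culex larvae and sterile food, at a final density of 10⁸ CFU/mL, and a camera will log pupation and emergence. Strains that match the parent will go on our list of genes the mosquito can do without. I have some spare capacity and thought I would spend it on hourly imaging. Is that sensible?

Spend it on a second, much smaller inoculum. Your list will consist of negative results, and those are hard to trust at that density. With Aedes aegypti, the E. coli fatty acid degradation mutants ΔfadE and ΔfadH look as good as the parent at 10⁸ CFU/mL, yet give fewer adults from about 10³, even with normal growth and colonisation. Either the bulk of added cells may supply compensating metabolites, or mutants growing up from a few cells may accumulate harmful by-products. Culex and your other pathways might behave similarly, and extra photographs would not reveal a defect that the dose had suppressed.

Start with a pilot. Take one mutant that looks dispensable, for which ΔfadE is a sensible candidate, and dispense it and the parent at both 10³ and 10⁸ CFU/mL. Keep the food identical and leave some wells uninoculated. Plate what the robot actually delivers. I can't promise that 10³ will suit your larvae, so if the parent fails there, step up to the lowest density that dependably produces adults.

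Daily images for 14 days should be workable, provided the parent group finishes emerging in that time. Compare the fraction reaching adulthood between strains within each dose.

Reserve extra wells for viable counts from the water and from fourth instars. ΔfadE sometimes fails to establish from a small inoculum, and any strain with low counts needs its growth or colonisation investigated before you interpret its yield. If the pilot mutant lags only at the low dose and its counts are normal, add that dose across the library. Confirm hits by complementation.

Whatever the pilot shows, list a gene as dispensable only once its own low-dose confidence interval also excludes a meaningful drop in adults, and give the diet and doses. Program the two-dose pilot first.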